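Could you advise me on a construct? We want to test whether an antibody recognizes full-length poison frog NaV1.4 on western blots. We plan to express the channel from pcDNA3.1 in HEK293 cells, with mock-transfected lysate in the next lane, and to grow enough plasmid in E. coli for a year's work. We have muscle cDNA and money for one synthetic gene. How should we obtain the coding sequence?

Most people would worry about the antibody binding human proteins, but your mock lane will reveal that.

I would think harder about asking bacteria to maintain a long foreign gene over many generations. Whenever an insert slows its carrier, descendants with damaged copies can outgrow the rest. Rewriting the insert helps only if the troublesome features happen to go.

Something of this sort probably affects your gene, which rearranges in this vector both in its native form and after routine optimization for human cells. If a deletion removed the epitope or shifted the reading frame, you would see a blank lane and might discard a good antibody.

Spend your one synthesis on a gene that encodes the same protein with as different a DNA sequence as you can manage, since that does stabilize poison frog NaV1.4. Sequence PCR products from your cDNA directly, then replace each codon with its most distant synonym. Clear out new repeats, promoter-like motifs, GC extremes and strings of rare codons. Verify the translation and tell the supplier not to optimize it. Check that the clone survives regrowth, then digest and fully sequence every batch destined for transfection.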